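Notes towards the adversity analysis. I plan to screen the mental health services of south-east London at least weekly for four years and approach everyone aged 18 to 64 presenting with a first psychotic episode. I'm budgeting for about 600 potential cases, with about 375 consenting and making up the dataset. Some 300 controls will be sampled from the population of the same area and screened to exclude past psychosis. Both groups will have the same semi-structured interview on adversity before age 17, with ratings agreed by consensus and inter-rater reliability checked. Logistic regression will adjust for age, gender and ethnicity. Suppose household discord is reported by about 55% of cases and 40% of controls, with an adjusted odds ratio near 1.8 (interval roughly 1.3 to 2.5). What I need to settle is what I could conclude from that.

Let's imagine that 1.8 proves wrong despite reliable ratings and sensible adjustment, and work backwards. One step those checks can't see is consent, since we lose 225 of 600 cases. Being demographically atypical isn't enough, especially after adjustment; participation must depend on discord itself or something closely tied to it. To erase the association, prevalence among all cases would have to be 40%, which requires about 15% among those missing. That is implausible. Even if they resembled controls, we would have about 49% overall and a crude odds ratio near 1.5. Control volunteers could also be unusually unexposed, but the population figure would need to approach 55%, so we would expect at most a partial effect.

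Further back is memory, because raters can agree perfectly about a distorted account. If both groups truly had 55% exposure, controls would have to omit over a quarter of the discord that cases would report. Some differential recall is plausible, but an interview seeking concrete examples makes that much unlikely.

Finally, the association could be real and our explanation wrong. Parental mental illness or family disadvantage could produce both discord and psychosis, and our adjustment covers neither. That limits causal claims while leaving the association standing.

We could conclude that reported household discord before 17 is moderately associated with first-episode psychosis in this population, with about 1.8 times the odds (roughly 1.3 to 2.5) after adjusting for age, gender and ethnicity. Non-participation is unlikely to explain it. It is consistent with discord contributing to risk, without establishing causation.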